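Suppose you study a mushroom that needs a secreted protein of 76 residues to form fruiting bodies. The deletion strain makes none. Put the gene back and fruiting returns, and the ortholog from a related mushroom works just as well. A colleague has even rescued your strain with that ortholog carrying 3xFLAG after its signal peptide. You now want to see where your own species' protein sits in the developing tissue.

Most of you would copy your colleague's design and expect it to work. But rescue tells you that the proteins share a job. Their terminal packing, surface charge and processing may still differ, so 22 added residues, most of them charged, can spare one and completely inactivate the other. The dead fusion may even reach the right compartment. Nobody can give you reliable odds, so you have to test it.

Build that fusion together with a shorter tag and a second position, and keep your colleague's strain growing. Count fruiting bodies in a few lines of each, beside wild type, the deletion and the untagged complement. If half of untagged lines rescue, five lines give you over a 95% chance of catching an equally active fusion. When several lines secrete intact protein and none fruits, change the construct, because more lines will not help.

And if every native fusion fails? Image the working tagged ortholog and call it a surrogate. Then fractionate wild-type tissue and blot with an antibody against the untagged native protein, including compartment markers and a cell rupture control, to see whether the locations agree.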